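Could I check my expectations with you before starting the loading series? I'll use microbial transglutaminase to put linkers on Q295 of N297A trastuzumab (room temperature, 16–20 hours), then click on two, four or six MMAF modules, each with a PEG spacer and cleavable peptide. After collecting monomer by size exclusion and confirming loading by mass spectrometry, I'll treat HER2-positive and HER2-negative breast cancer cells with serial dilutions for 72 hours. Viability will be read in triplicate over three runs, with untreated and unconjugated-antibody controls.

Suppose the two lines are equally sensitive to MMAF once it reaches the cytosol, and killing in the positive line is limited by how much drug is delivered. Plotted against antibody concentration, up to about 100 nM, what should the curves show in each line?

My first question is whether each conjugate will deliver the same number of antibodies into the cell. If loading weakened HER2 binding, the extra drug might buy nothing. But Q295 lies in the Fc, far from the binding sites, and the conjugation conditions are mild. Uptake would have to fall about threefold to cancel the advantage of six drugs over two, which seems unlikely for verified, monomeric conjugates modified there.

Could the higher loading instead make the antibody sticky enough to kill negative cells? MMAF is relatively hydrophilic, the PEG spacers help, and size exclusion removes aggregates. Nonspecific uptake would need to rise enormously to rival receptor-mediated uptake, so I would expect it to appear only at the highest doses, if at all.

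I also consider drug released into the medium, since 100 nM antibody carries up to 600 nM MMAF. Cleavage should occur mainly in lysosomes, however, and free MMAF crosses membranes poorly because of its charged carboxyl group. A substantial fraction would have to be shed to matter. Equal cytosolic sensitivity therefore does not imply equal killing.

I expect sigmoidal viability curves in the HER2-positive line, moving left as loading rises from two to four to six. If delivery scales with loading, the EC50 values in antibody units should be roughly in the ratio 1 to 1/2 to 1/3, and the curves should nearly overlap when replotted against MMAF concentration. Their lower plateaus may be similar if all three deliver a lethal dose at receptor saturation; otherwise, higher loading will also kill more deeply. The negative line should stay near untreated viability, with perhaps a slight dip at the top dose. Unconjugated antibody should give at most modest inhibition in the positive line and none in the negative.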